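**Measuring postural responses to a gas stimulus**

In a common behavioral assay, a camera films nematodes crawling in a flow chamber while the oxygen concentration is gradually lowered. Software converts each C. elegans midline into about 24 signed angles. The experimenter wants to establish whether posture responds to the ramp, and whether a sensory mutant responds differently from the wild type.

A quick plot of total absolute bending could label both strains unresponsive even when one has changed its gait. Worms that turn more generally undulate less, leaving the sum nearly level. Averaging signed angles offers little protection, because bends to opposite sides cancel.

The remedy is to measure the two movements separately. Pool wild-type frames containing both runs and turns, and extract their principal components, known as eigenworms. Apply the same leading pair, e₁ and e₂, to both strains. For a posture θ, the undulatory part is u = (θ·e₁)e₁ + (θ·e₂)e₂, and the turning part is the entire remainder, r = θ − u. Calculate Σ|uᵢ| and Σ|rᵢ| for forward-moving frames, align them to ramp onset, and compare each animal's ramp values with its baseline. Calculate total bending separately, as these amplitudes do not generally add up to it.

Verify that u forms travelling waves and that turning amplitude rises on curved paths. Inspect large remainders for tracking errors, and revalidate if the mutant's gait is severely abnormal. Both modes may still prove unchanged.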